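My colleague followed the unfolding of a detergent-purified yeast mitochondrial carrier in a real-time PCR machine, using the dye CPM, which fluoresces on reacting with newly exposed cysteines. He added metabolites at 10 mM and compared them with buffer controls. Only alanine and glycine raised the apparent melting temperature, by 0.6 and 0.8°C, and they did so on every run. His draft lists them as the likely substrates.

The draft needs controls with other proteins. Whichever instrument follows unfolding, 10 mM glycine or alanine can make a carrier up to about a degree more stable without being recognized as a substrate. Consistent runs, related hits and otherwise negative samples all fit that explanation.

He should repeat the assay at 10 and 50 mM, including the dicarboxylate, phosphate and ADP/ATP carriers in the same buffer, detergent and lipid, each referenced to its own compound-free control. Unless his carrier clearly outshifts them, the draft should report no convincing candidate. If it does, transport still needs testing.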